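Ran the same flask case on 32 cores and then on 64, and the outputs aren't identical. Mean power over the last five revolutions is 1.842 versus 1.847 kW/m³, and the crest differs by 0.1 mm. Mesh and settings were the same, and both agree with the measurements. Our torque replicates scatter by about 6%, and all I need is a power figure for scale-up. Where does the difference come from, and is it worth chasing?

It isn't worth chasing. The two powers differ by about 0.3%, roughly a twentieth of your experimental scatter, and 0.1 mm at the crest is negligible.

Changing the core count partitions the mesh differently, which alters the order of floating point sums and the path the iterative solver takes to its tolerance. Each time step therefore ends on a very slightly different answer, and an unsteady free surface flow carries those differences forward into your five revolution average. This is normal for parallel CFD.

Use 1.84 kW/m³ for scale-up, or simply 1.8, and quote the roughly 6% measurement scatter alongside it. Run future cases on whichever core count gives the better turnaround, and note it with the results.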